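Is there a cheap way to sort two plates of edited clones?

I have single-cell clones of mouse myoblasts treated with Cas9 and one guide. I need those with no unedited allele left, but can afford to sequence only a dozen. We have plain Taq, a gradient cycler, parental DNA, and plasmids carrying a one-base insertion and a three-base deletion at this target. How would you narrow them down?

Use nested PCR with an inner primer specific for wild type, and look for clones that lose the band. Calibration matters most: at the usual 1.5 mM MgCl₂, Taq can amplify small indels too, so you could discard your best clones. Reports conflict on whether hotter annealing alone fixes this, so check both temperature and magnesium with your plasmids.

1. Amplify 400–500 bp around the cut from clones and controls under standard conditions. Set aside blanks, which could be failures or large deletions.
2. Design a 20-base primer along the protospacer. Ending on the first PAM base can reject insertions tolerated by a primer ending just before it. Place a partner of similar Tm 150–200 bp downstream.
3. Run the controls across an annealing gradient in ordinary mix, including Tm +4 °C. Try 16–30 cycles.
4. Alongside, prepare 25 µl reactions with 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product. Test MgCl₂ at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM. Hold dNTPs and carryover steady, because they affect free magnesium.
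5. Heat these to 95 °C for 1 minute, then cycle 40–45 times through 15 seconds at 95 °C, 10 seconds near or above Tm, and 40 seconds at 72 °C.
6. Pick a condition where parental DNA amplifies in three repeats and neither mutant does. For magnesium, look just above parental dropout, probably around 0.8–1.0 mM.
7. Dilute parental product into mutant product to check sensitivity. Around 1% may be detectable.
8. Screen under both standard and selective conditions with parental controls. Shortlist clones that give a first-round product but no selective band.

Spend your sequencing on that shortlist, because in-frame indels may preserve function. You may miss clones whose indels lie outside the five bases before the PAM.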